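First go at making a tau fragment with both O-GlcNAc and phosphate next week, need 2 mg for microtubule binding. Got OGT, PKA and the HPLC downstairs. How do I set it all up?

I'd glycosylate first, enrich the glycoform by HPLC, then phosphorylate. OGT is usually the inefficient step, and PKA creates a mixture of phosphoforms that can mask the sugar's small retention shift. Check that your fragment includes suitable sites, typically Ser400 for OGT and Ser214, Ser324, Ser356, Ser409 or Ser416 for PKA. Budget 15 to 20 mg of starting material, and take 0.5 mg through everything first.

Start with about 0.8 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc in 50 mM Tris, pH 7.5, with 1 mM DTT, at 30 °C. Allow three days per round, since OGT modifies tau slowly. A little alkaline phosphatase helps by destroying inhibitory UDP, but it must be gone before PKA. Check intact mass, expect partial conversion, and add fresh enzyme and donor if needed.

Heat at 75 °C for 15 minutes and spin out the precipitate. Run the supernatant on wide-pore C8 or C18 in water and acetonitrile with 0.1% TFA, at about 0.25% acetonitrile per minute through the peak. Glycosylated tau usually elutes slightly earlier, so collect narrow fractions and pool by mass. Lyophilize, desalt, and recycle the poorly modified material through OGT and the column. Collect comfortably more than 2 mg of enriched protein before adding PKA, since further enrichment is unlikely afterwards.

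Redissolve at 100 µM in 50 mM HEPES, pH 7.5, with 50 mM NaCl, 10 mM magnesium chloride, 2 mM ATP and 1 mM DTT. Check the pH, since residual TFA can stall the reaction. Add about 0.5 µM PKA catalytic subunit at 30 °C, sampling the pilot at one hour, four hours and overnight to choose your endpoint. The sugar should have little effect on overall phosphorylation, but that depends on the kinase and site, so run unglycosylated fragment alongside. Heat, spin, desalt into binding buffer and confirm both modifications by intact mass, with ETD mapping if sites matter.

Take unmodified and singly modified controls through the same handling, and quantify by BCA or absorbance at 205 nm in a transparent buffer, since tau lacks tryptophan. If the pilot won't resolve, repeat the OGT treatment and report the measured occupancy. If you need fully defined sites, use synthesis and ligation, allowing several more weeks.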